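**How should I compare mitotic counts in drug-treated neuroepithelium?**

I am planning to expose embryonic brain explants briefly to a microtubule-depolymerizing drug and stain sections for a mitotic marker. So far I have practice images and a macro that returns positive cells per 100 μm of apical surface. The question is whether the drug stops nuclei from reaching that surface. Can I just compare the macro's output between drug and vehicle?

**Best answer**

You also need to know whether the drug changes the length you are dividing by. Microtubules help keep progenitors tall and slender. Once they are gone, the wall can thin while the apical endfeet broaden. A short nocodazole treatment may lengthen the surface some 1.2–1.3-fold, so your macro could report about 20% fewer mitoses per length when the number has not changed. Not every lab sees this, so establish it for your tissue, dose, timing and mounting.

1. Photograph drug and vehicle slices before and after incubation. Follow the curve of the apical surface between the same two landmarks, along the direction in which you will section. Windows of a set width cannot reveal expansion.
2. Calculate s = (drug after/before length) ÷ (vehicle after/before length). If you can only use fixed material, divide treated by control length between matched landmarks in littermates.
3. For each treated explant, calculate **corrected density = s × 100 × count ÷ traced length in μm**. This is the value to compare with vehicle. Alternatively, count all apical mitoses from one landmark to the other.
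4. Look for separate evidence of spreading, such as a thinner wall, wider gaps between sparsely labeled progenitors, or larger ZO-1 outlines en face.
5. Use mean endfoot area to assess spreading out of the section plane. If the surface expanded equally both ways, sections of fixed thickness need s² in place of s, which can turn an apparent decrease into an increase.
6. Present raw density, s and corrected density. Carry the error in s into the comparison, for example by bootstrapping explants and recalculating s each time.

If the surface neither expands nor shrinks, the macro's output is fine as it is. A shortfall left after correction is compatible with impaired apical migration, but these drugs can also hold cells in mitosis. You would need to follow live nuclei to say how many failed to arrive.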